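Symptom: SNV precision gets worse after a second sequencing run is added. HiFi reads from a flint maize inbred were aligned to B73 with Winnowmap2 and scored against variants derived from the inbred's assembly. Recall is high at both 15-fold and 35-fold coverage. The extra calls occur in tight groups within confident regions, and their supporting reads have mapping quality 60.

The likely cause is flint sequence absent from B73. Its reads align confidently to related repeats, and depth reinforces the resulting false calls.

To confirm this, simulate 10-fold and 30-fold reads from the assembly. Call variants again using only reads with over half their bases originating in regions that align one-to-one with B73. Compared with unfiltered reads, precision should recover and stop falling with depth.

Also realign with minimap2. Although the aligners tie in humans, expect better F1 from minimap2 in divergent plants. Evidence for this is limited, so score both.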